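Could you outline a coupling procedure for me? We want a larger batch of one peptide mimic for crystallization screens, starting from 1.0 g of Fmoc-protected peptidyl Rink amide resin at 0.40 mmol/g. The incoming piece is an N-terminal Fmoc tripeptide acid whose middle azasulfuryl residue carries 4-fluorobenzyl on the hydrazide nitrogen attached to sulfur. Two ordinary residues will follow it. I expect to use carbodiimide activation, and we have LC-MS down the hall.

You can couple that piece directly. The fragments that need extra care are those with a central azasulfurylglycine, where the sulfonyl-bound hydrazide nitrogen has no substituent. On limited evidence, they can leave mostly their N-terminal residue on the resin, so they get temporary Fmoc on that nitrogen and Alloc at the N-terminus. Your 4-fluorobenzyl group already occupies the position, which removes the condition for that failure. Having the side chain in place beforehand also suits a larger batch of one target.

1. Check the identity and purity of the acid by LC-MS, as you would for any valuable building block.
2. Swell the resin in DMF and remove its Fmoc with 20% piperidine. Wash thoroughly, because leftover piperidine would consume activated acid.
3. Measure out 0.50 mmol each of the tripeptide acid, HOBt and diisopropylcarbodiimide. That is 1.25 equivalents for your 0.40 mmol of sites.
4. Combine them in enough DMF to keep the beads moving freely, add the mixture to the resin, and agitate for 18 hours.
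5. Drain, and wash with DMF and dichloromethane. Cleave a few milligrams and use LC-MS to confirm the expected mass and see how much starting peptide remains. Remember to include Fmoc in the calculated mass.
6. Cap any remaining amines with your normal acetic anhydride mixture, so that they cannot grow into shorter contaminants, and wash again.
7. Remove the fragment's N-terminal Fmoc with piperidine and add the last two residues by your regular cycles. No palladium treatment or on-resin alkylation is needed.
8. Carry out the final deprotection, cleave with a TFA mixture suited to your side-chain protecting groups, and purify by preparative HPLC. Confirm the mass before setting up the screens.

Keep the building block exactly as it is, and run the carbodiimide coupling you had in mind.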